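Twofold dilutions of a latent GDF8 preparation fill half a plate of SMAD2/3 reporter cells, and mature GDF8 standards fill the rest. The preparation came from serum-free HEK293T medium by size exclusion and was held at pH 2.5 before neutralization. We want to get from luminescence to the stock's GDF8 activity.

Let f be the standard curve and d the dilution factor. Acid can activate both ligand, L, and unrelated material, B, so additive activities give y = f((L + B)/d). Dilution scales both and omitting acid hides both, so neither separates them.

Complete selective blockade with 100 nM GASP1, verified on standard, gives z = f(B/d). Below saturation, it follows that L = d × [f⁻¹(y) − f⁻¹(z)].

Test each assumption. A matched, acidified empty-vector purification should reproduce B, and standard spiked into it should be recovered. Reporter cells expressing the protease TLL2 should show GASP1-sensitive activity without acid, though not necessarily equal to L.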